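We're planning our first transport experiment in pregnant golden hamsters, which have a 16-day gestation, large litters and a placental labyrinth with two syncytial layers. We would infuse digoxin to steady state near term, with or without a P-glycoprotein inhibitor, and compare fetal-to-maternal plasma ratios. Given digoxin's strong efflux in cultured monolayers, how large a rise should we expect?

You are taking a probe validated across one cell layer into a barrier with two in series. If such layers communicate directly, a molecule can pass from one interior to the next without meeting the membranes between them. Blocking a pump in those membranes then changes little.

This probably happens in mice, where gap junctions link the syncytial layers on either side of P-glycoprotein. Narrow, poorly permeable digoxin rises only about 1.4-fold when the pump is absent. I can't give you a hamster figure, but I suspect a similarly slight rise, which you might misread as a placenta with little functional P-glycoprotein.

To find out, add paclitaxel groups, with and without inhibitor. It crosses membranes readily, appears too wide for the junctions, and is the better probe in mice. Establish a hamster infusion rate that gives a plateau, and match gestational ages. Because paclitaxel binds heavily to protein, dialyse fetal and maternal plasma from every group and compare unbound ratios. If digoxin is escaping the pump, paclitaxel should respond much more strongly, and you should adopt it as your probe.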